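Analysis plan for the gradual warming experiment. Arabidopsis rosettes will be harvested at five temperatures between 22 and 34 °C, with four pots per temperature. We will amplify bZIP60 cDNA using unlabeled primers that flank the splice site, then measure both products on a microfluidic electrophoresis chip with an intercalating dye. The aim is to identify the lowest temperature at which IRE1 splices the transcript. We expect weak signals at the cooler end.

Each PCR batch and chip will include replicate genomic DNA reactions, matched to the samples in unspliced template input, primers, polymerase and cycling. Unspliced bZIP60 can yield a little spliced-size product during amplification, probably through its double hairpin. Because this happens before separation, a chip is as vulnerable as a capillary, and taking the first visible peak as the onset could implicate every temperature.

Template dilutions will establish whether both products respond linearly. If they do, we will convert signals to molar amounts, split any heteroduplex equally, and compute the spliced fraction for samples (f) and genomic DNA (b). The outcome will be 100 × (f − b) / (1 − b). If the unspliced product saturates, the outcome will instead be copies per microgram from a spliced RNA standard curve, minus the genomic background.

Onset will be the lowest temperature whose uncorrected signal exceeds the background mean plus three standard deviations. IRE1 double mutant cDNA should correct to about zero, and DTT-treated tissue must be positive. Temperatures below threshold will be reported as showing no splicing detected above background.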